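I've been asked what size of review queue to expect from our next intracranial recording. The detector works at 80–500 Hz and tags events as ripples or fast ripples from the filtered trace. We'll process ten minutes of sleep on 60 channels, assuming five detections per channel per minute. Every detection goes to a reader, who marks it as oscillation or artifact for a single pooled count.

The tags catch my attention, because they come from the same restricted view that finds the events. Anything brief and strong just beyond a filter's edge can get partly through, and will then seem to belong inside. Some of our supposed ripples may well be gamma bursts near 65 Hz. For a ripple rate, I would need unfiltered spectra, a lower search floor and a separate gamma count.

Could that move my estimate? It would have to change which events reach the reader, but tagging happens after detection, and every detection is queued. Renaming a ripple as gamma leaves one event to read, and the reader's choice doesn't involve its band either.

So I'll leave the pipeline alone and do the ordinary multiplication. Sixty channels, ten minutes and five detections a minute give an expected queue of about 3,000 events.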